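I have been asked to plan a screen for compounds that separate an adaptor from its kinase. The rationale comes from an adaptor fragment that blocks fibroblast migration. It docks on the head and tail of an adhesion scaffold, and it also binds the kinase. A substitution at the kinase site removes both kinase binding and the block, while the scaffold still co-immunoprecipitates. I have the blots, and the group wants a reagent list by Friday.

Most people would start by ordering kinase. But either scaffold contact might sustain that pull-down, so the substitution could have broken the other unnoticed, and we could screen the wrong interaction.

I will first compare the original and mutant fragments against headless, tailless and intact scaffold. If the mutant matches the original's binding to all three, the kinase rationale gains support. If it fails on a deletion that the original binds, it has also lost a scaffold contact. Either loss, or both, could then explain the restored migration, and I will hold the order.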